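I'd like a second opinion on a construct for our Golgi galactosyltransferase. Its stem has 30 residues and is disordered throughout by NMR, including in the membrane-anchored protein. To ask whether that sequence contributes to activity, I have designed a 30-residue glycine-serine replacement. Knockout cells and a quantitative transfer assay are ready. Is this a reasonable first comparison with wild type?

Yes, go ahead. Equal residue counts mislead when a compact helix is replaced by a flexible chain that can reach more than twice as far. That case calls for several lengths, including one about half as long. Your stem is already disordered, so 30 flexible residues approximately preserve its reach.

Express the replacement and wild type in the knockout cells, confirm Golgi localization, and compare cellular product and activity per unit of enzyme. Full rescue means the sequence is dispensable for activity under those conditions. A loss justifies mapping which stem features contribute.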